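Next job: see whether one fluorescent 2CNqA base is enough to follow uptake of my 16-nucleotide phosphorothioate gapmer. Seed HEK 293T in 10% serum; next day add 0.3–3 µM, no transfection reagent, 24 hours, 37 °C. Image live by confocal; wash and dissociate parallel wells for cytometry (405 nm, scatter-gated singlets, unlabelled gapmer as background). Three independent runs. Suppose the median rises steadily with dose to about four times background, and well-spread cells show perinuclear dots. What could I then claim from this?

A single 2CNqA is dim beside a conventional dye, and 405 nm excites the edge of its absorption while also exciting cellular autofluorescence. However, your unlabelled gapmer accounts for that background, including any change caused by the oligonucleotide when doses are matched. One modified base would have to quadruple autofluorescence to mimic your result, which is implausible.

Phosphorothioates also stick to cell surfaces, and cytometry cannot distinguish bound from internalised material. Surface signal would have to dominate to undermine your reading, and you would then expect bright cell outlines. Washing and dissociation reduce it, while perinuclear dots in live, well-spread cells are what endocytosis should produce after 24 hours. Those images also argue against dead cells being the source.

Finally, the fluorescence follows the base, so degradation products could contribute. A phosphorothioate gapmer with protective wings should remain largely intact over a day, making released label an unlikely main explanation.

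You could claim that one 2CNqA is sufficient to detect dose-dependent, unassisted uptake of this gapmer in live HEK 293T cells at 24 hours, by both cytometry and confocal microscopy. The top signal is about four times background, so the label contributes about three times background, and your demonstrated working range starts at the lowest dose clearly separated from its control. Describe the dots as consistent with endosomal or lysosomal accumulation. Naming the compartment would need a marker, and claiming productive delivery would need target knockdown, but neither is required to show that the label lets you follow uptake.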